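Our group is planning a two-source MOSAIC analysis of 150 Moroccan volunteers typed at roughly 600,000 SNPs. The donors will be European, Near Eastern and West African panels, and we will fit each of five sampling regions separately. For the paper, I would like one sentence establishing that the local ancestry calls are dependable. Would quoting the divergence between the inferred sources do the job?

Your sentence needs three numbers: expected accuracy, Rst and source Fst. The last cannot carry the claim, because in real human data MOSAIC's expected accuracy hardly correlates with it at all. Rst summarises whether panels are nearer to one source than the other, and is a better, though still modest, indicator.

Within each region, sort segments by their most probable ancestry to recover partial sources a and b, skipping any fit whose minor ancestry is vanishingly small. Compute Weir–Cockerham Fst (F) between them and from each to every panel p. Rst is then the mean across panels of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]). A panel at 0.02 from one source and 0.08 from the other would contribute 0.072, while one at 0.05 from both would contribute zero.

For expected accuracy, use [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G], where X is the haploid ancestry probability at each of G positions, and average over both ancestries. Describe it as an optimistic estimate. Quote all three for every region, and rest your case on expected accuracy and Rst.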